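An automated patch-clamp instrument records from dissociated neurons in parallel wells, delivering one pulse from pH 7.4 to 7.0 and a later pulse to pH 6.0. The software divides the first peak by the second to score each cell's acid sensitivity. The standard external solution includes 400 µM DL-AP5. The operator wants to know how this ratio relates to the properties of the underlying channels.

For the proton-gated channel ASIC1a, the pH 6.0 peak is nearly maximal, so the ratio approximates I/Imax = 1/[1 + 10^(n(pH − pH50))], where pH50 gives half-activation.

Take illustrative values of n = 3 and pH50 = 6.7. At pH 7.0, the ratio is 0.11. A potentiator moving pH50 to 6.8 makes it 0.20, while activation at pH 6.0 exceeds 0.99 either way. The numerator nearly doubles and the denominator stays put, so normalization preserves the error.

Glutamate can produce roughly this shift. Aspartate, NMDA, AMPA and L-AP5 also potentiate ASIC1a, and L-AP5 makes up half of the racemate. It follows that the bath should contain pure D-AP5, at 50 µM. Because only pH − pH50 enters the equation, a buffer error acts identically, so match finished solutions within 0.02 units. The evidence is narrow, so compare the isomers on your instrument at pH 7.0.

The same reasoning covers oxygen-glucose deprivation, where even nonpotentiating blockers can elevate glutamate. Failed protection there is interpretable only beside an ASIC-blocked control.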